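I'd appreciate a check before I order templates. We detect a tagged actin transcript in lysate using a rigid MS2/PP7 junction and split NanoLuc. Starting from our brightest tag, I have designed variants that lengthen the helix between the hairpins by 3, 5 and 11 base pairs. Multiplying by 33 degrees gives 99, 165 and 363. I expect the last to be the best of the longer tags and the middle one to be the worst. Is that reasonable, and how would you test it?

Yes, your calculation stands. Multiplying by 33 goes wrong when the number counts nucleotides that supply both strands of a helix, since two of those make only one step. Your lengths are already in base pairs, so use them unchanged.

First, fold each full tag to confirm that the intended pairs form and both hairpins survive.

Second, put distances beside your angles. At 0.28 nm per pair, the extensions are about 0.8, 1.4 and 3.1 nm. The junction makes both sets of figures approximate.

Third, keep your ranking, which rightly puts orientation ahead of separation. Eleven pairs should restore the original facing and give useful light, though probably less than the parent. Five pairs should be near background, even with flexible protein linkers. Three pairs is harder to call, but expect a loss.

Fourth, fill in the series from zero to about 12 added pairs. A dip followed by recovery supports an orientation effect, whereas separation alone would produce a steady fall.

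Fifth, test both orders of MS2 and PP7 before spending time on stems or linkers. Swapping the order can eliminate signal, while those other adjustments tend to offer little.

Sixth, repeat the screen around your best length if you change reporters, since a larger fusion may prefer different spacing.

For the assay, use low-affinity SmBiT to keep background down, and divide each reading by that of reporter without RNA. Include a flexible tag for comparison, along with single hairpins and a binding-defective mutant, which should give no increase. Run an RNA titration and compare designs at equal amounts, because too much RNA distributes the halves among different transcripts.

Support for this geometric picture comes from just one scaffold family, so let your series settle the final choice, and check dark constructs for misfolding. Go ahead and order.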